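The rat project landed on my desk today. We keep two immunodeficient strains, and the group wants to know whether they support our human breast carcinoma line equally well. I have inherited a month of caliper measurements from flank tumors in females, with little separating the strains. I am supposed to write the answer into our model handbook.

These measurements speak only for the flank, at this dose and time. In mice, some host effects on breast tumors appear only subcutaneously and others only in the mammary fat pad. That evidence is narrow and may not carry over to rats, so I need to check. I will randomize age-matched females of each strain between both sites, give identical cell doses, and test the strain-by-site interaction on log volume. The handbook will get a strain ratio and confidence interval for each site. Until then, I will mark the fat pad as untested.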